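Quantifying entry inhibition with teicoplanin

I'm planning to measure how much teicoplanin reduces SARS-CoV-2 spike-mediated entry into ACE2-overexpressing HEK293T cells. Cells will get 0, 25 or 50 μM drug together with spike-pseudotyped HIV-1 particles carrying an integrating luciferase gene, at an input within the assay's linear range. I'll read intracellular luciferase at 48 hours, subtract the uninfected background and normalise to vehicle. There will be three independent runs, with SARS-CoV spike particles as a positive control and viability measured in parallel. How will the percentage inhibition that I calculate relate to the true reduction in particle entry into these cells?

Luciferase pseudotype assays are well established for antibodies and other entry blockers. They rely on the treatment leaving reverse transcription, integration, expression and the enzyme itself alone, so I should ask whether teicoplanin shares that property.

It remains present for 48 hours, and any effect after entry would multiply into the signal. A 20% downstream loss would turn a true 50% inhibition into an apparent 60%. However, teicoplanin is a large glycopeptide with poor access to the cytosol, and its antiviral action is attributed to blocking endosomal cathepsin L processing of spike. I have little reason to expect substantial downstream inhibition, and my viability measurement covers cell loss. SARS-CoV particles share the backbone and cannot test this, although VSV-G particles would confirm it cheaply.

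These cells have little TMPRSS2, so they favour the cathepsin route. That limits extrapolation to airway cells but does not distort the measurement in these ones.

With linear input, background subtracted and viability preserved, my percentage inhibition should approximately equal the true reduction in productive entry, meaning fusion and delivery to the cytosol. A signal at 30% of vehicle indicates about 70% less entry, with no correction needed.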